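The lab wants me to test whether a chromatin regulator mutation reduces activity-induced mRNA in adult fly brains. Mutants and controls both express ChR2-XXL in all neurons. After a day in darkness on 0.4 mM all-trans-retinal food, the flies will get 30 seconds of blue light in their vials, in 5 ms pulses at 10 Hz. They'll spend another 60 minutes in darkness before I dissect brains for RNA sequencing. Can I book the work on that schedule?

The harvest time has to suit the stimulus. An hour is too early when dissected adult brains are bathed in high KCl. That treatment gives mostly stress genes and only a rough doubling of hr38 and sr, and it calls for a 90-minute harvest.

My neurons will be driven by light while the flies are alive in their vials, and dissection comes only at collection. Sixty minutes works for that. In the control genotype, I can expect hr38 to go up roughly a hundredfold and sr about tenfold, which leaves plenty of room to see a reduction in the mutant.

Each genotype will have unlit siblings on the same retinal food. I'll stagger the vials so that dissection doesn't push the later ones past their time, and pool 8–10 brains for each replicate. The comparison of interest is whether the ratio of lit to unlit expression differs between genotypes.

I'll book the work as written and collect the brains 60 minutes after the light.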